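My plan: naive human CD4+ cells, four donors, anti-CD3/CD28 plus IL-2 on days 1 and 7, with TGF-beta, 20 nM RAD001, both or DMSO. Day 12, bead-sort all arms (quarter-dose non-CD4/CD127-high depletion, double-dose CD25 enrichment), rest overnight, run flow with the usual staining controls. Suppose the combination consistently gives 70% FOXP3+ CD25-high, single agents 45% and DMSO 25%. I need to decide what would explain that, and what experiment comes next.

Our readout is the fraction of recovered cells containing FOXP3 and displaying abundant CD25, so let's ask what else could raise it.

We do select on CD25 before measuring it. However, every arm gets the same sort, and five days after restimulation with IL-2 many cells in each should be CD25-positive. Generous bead dosing captures these broadly, tending to compress differences. To manufacture 70% versus 25% from identical cultures, the sort would need about a sevenfold difference in selectivity between arms, which is unlikely. Beads also cannot plausibly create intracellular FOXP3 staining. Our percentages describe the sorted product, and a pre-sort aliquot will give the culture values.

What would we see if no regulatory cells formed? Activated human conventional T cells also express FOXP3 and CD25, which probably accounts for much of the DMSO 25%. Activation alone poorly explains the increase with a drug that restrains activation, but TGF-beta can induce substantial FOXP3 without conferring stable suppression. This limits what we call the cells.

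The likeliest explanation is a real, roughly additive effect: TGF-beta drives FOXP3 transcription through SMADs, while RAD001 relieves mTOR's opposition and restrains effector outgrowth. Two 20-point gains predict 65%, so we needn't invoke synergy. Next we should run a titrated suppression assay, with washed cells from all four arms against dye-labelled autologous responders. Alongside it, absolute cell counts will help separate induction from selection, and FOXP3 retention after treatment withdrawal, with TSDR methylation, will test stability.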